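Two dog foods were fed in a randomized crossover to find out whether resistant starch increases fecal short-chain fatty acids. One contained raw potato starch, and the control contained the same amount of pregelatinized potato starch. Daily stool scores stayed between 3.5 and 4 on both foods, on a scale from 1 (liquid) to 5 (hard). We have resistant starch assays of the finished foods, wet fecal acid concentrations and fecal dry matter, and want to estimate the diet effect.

A wet concentration, C, equals acid per gram of solids, S, multiplied by the dry matter fraction, f. Therefore S = C/f.

S depends on the dog, the period, the fermentable substrate and any digestive upset. Subtracting within a dog removes its baseline:

D = S(test) − S(control) = substrate effect + period effect + upset difference + error.

The upset term matters when a control contains around 45% dextrose. Such food can cause diarrhea, probably osmotically, depressing acids and changing pH and microbiota enough to mimic a starch benefit. Dividing by f cannot remove that, so only tolerated diets can be compared. Reports differ among laboratories, which is why you should check stool records each time.

Here the control is digestible starch and stools were normal throughout, so the term drops out. Proceed with the ordinary analysis: fit S with diet and period as fixed effects and dog as a random effect. Report the diet contrast and its confidence interval alongside the assayed resistant starch. Whether large or small, it estimates the effect of the substitution.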